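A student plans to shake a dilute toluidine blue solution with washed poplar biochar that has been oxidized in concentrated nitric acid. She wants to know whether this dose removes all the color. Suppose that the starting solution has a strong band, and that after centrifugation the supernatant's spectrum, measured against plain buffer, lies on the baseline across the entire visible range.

When can such biochar make absorbance misleading? It misleads when it browns the liquid, understating removal, or shifts the dye's band away from the measuring wavelength, overstating removal.

Could either be happening here? No. A shifted band would appear elsewhere in the scan, and brown material would lift the baseline. Her spectrum is flat throughout the visible range, which excludes both.

What should she report? The ordinary reading is right, so she should report complete color removal at this dose, within the instrument's detection limit.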